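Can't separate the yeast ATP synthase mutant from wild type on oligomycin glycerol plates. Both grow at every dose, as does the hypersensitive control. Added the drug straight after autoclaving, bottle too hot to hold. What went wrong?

You most likely inactivated the oligomycin by adding it to very hot agar. Growth of the hypersensitive control points to a lack of effective drug, so these plates tell you nothing about your mutant yet.

Remake them as follows:

1. Cool the autoclaved medium to 50 to 55 °C in a water bath. Use 1% yeast extract, 2% peptone, 3% glycerol and 2% agar.
2. Add oligomycin from a fresh stock in ethanol or DMSO, stir well and pour immediately. Try 0, 0.1, 0.25, 0.5, 1, 2 and 4 µg/mL, with equal solvent throughout. Keep the plates dark at 4 °C and use them within a week.
3. Adjust cultures to an OD600 of 0.5 and spot 3 to 5 µL of tenfold serial dilutions, with all three strains on every plate. Heavy patches can grow through the drug and hide differences.
4. Incubate at 30 °C and photograph daily from days 2 to 5, comparing each strain with its own growth on the solvent-only plate.

The next suspect is a degraded or miscalculated stock. To test this alongside, spread the hypersensitive strain on a drug-free glycerol plate and add filter discs carrying about 10 µg of old stock, 10 µg of fresh stock, or solvent alone. Halos around both drug discs implicate the pouring temperature, while a halo only around the fresh one means you should replace the old stock.

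If neither gives a halo, check for fermentable sugar in the medium, such as from using premixed YPD powder, because fermenting cells tolerate oligomycin. A rho-zero strain should fail to grow on your glycerol plates. If the medium passes, restreak the control from the freezer and verify it.

Once the control is inhibited, use finer dose steps around the wild-type cutoff. If the mutant still looks the same, growth curves in liquid glycerol medium will resolve smaller shifts and avoid heating the drug altogether.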